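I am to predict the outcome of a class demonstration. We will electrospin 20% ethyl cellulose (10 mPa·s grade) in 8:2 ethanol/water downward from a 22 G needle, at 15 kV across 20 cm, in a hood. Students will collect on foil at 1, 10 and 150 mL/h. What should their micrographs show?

My last setting lies far beyond the other two, and I am tempted to extend their trend to it. But when a setting changes which of two competing processes wins, a trend can reverse along the way.

Here delivery competes with drying. The tip tends to clog at 1 mL/h and behaves worse at 10, so extrapolation would have me promise a puddle at 150. Yet a very fast feed probably outruns tip drying, and ethanol loss in flight may precipitate the polymer before it lands.

This formulation does recover, jetting steadily at 100–150 mL/h with the cone inside the needle. I should predict beaded, solid fibers at 1 mL/h, erratic spinning at 10, and bead-free, porous fibers about 6 μm wide at 150, more uniform than the slow ones. I will tell the students to keep collecting when the cone disappears.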